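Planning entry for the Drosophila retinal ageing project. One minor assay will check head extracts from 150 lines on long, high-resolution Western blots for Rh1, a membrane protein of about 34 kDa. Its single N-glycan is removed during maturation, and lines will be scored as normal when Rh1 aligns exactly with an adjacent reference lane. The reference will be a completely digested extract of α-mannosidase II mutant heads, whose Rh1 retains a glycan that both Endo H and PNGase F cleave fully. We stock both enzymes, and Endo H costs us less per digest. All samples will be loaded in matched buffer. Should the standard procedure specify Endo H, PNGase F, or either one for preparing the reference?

We are treating any mismatch with the reference as abnormal, so we should ask what could displace a perfectly normal Rh1 band from it. Incomplete digestion is excluded, since both enzymes cleave this glycan fully. Salt and detergent differences are covered by the matched buffer, and using an adjacent lane limits distortion across the gel.

That leaves the possibility that complete digestion gives us a slightly different molecule from mature Rh1. Endo H cuts between the two core N-acetylglucosamines and leaves one attached to the protein, whereas PNGase F takes off the entire glycan. The leftover sugar adds about 200 Da, or 0.6% of a 34 kDa protein. On an ordinary small gel we would probably never notice it. On a long, high-resolution gel it could produce a slight visible offset, especially as a sugar can affect mobility by more than its mass suggests. Since our criterion is exact alignment, we would risk calling normal lines abnormal, while passing a line that retains a small sugar remnant. The same bias would run through all 150 comparisons.

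PNGase F does not leave the protein untouched either, because it converts the glycosylated asparagine to aspartate. That adds only about 1 Da and one negative charge, which usually matters little in SDS, although an effect on mobility is possible. Given that maturation removes the glycan, this is still the closer match. As for price, we are digesting only the reference, so the saving from Endo H would be small beside the cost of rescoring the lines.

We should specify PNGase F. The sugar left by Endo H risks shifting the reference enough to spoil exact alignment. I am fairly confident in the choice, though unsure that the shift would be visible on our gels. On the first blot, we should confirm that the reference aligns with wild-type Rh1 before scoring any lines.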